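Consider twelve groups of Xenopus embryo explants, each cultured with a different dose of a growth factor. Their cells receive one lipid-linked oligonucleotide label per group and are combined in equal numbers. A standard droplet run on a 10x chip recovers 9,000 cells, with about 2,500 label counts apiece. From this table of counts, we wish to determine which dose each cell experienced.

Encapsulation comes first. Cells share droplets by chance, at about 0.8% per thousand recovered, so D = 7.2%. Two cells belong to the same group with probability Σp², where p is each group's share. The visible doublet fraction is therefore D(1 − Σp²) = 7.2% × 11/12 = 6.6%. Sequencing comes later and cannot alter it.

Each singlet also carries traces of eleven foreign labels. HTODemux and GMM-Demux judge labels separately, and any second positive makes a doublet. With independent false-positive probability f, they miscall 1 − (1 − f)¹¹ of singlets, about 10% when f is only 1%.

If depth makes traces resemble signal, f rises and accuracy falls. That mechanism is untested, but these callers can indeed overcall past an optimal depth. Locate yours by downsampling reads and comparing doublet calls with 6.6%.

It follows that above roughly 100 counts per cell, we should favour the more depth-tolerant demux_tags or deMULTIplex2, reserving extra reads for noisy libraries. The same estimate exposes undercalling, as can occur with hashSolo or loosened hashedDrops. Unassigned cells need a separate tally, since default hashedDrops can reject sound singlets.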